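How much of the metal in a peptide aggregate is actually bound to peptide? Element-sensitive X-ray scattering sees all of it. For aggregates grown in excess lanthanide, calling it all bound can give far too many ions per peptide, probably because salt collects inside too.

And how much of a gene's RNA signal represents peptide-coding message? In some gland transcripts, most reads fall in the untranslated tail, for reasons nobody knows, and the full count overrates the peptide. Each time, we asked about a part and measured the whole.

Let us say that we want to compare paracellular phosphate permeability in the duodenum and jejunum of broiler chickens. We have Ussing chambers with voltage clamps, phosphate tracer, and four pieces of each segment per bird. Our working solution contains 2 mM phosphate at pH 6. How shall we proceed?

Tracer arrival is another whole, and a whole overstates a part by everything else within it. Diffusion between cells is our bound metal or coding message, while carrier transport would be our salt or tail. The segment that transports more actively might be wrongly declared leakier.

You may object that the carriers should be saturated. But a saturated carrier is running at full speed, and even a few can compete with slow diffusion. In mouse jejunum, flux is lopsided towards absorption at 2 mM but symmetric at 70 mM. For chickens, we must find out. Clamp to zero, give two pieces labelled phosphate luminally and two serosally, and leave the receivers phosphate-free. Call absorption paracellular only where the directions agree. Where it exceeds reverse flux, use reverse flux divided by 2 mM.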